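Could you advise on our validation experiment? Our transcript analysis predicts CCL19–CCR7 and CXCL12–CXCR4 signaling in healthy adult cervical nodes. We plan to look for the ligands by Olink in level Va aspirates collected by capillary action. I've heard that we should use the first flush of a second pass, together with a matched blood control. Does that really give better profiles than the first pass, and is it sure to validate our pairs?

Yes, it gives better profiles. With your nodes, collection method and platform, that flush has more protein signal and closer donor agreement. And yes, there is more to the signal than ordinary blood carryover. Choosing the first pass for cleanliness would waste your best sample.

It cannot guarantee support for a particular pair. Scarce proteins agree less well between people. Also, although a ligand above blood probably comes from the node or its lymph, it might have escaped from cells injured by the needle. Detection shows neither secretion nor receptor engagement.

Have your radiologist make two ultrasound-guided passes into one node, changing to a fresh 23G needle between them. Collect four separate 1 mL flushes of ice-cold PBS per needle, noting their color. After 5 minutes at 400 g, freeze the fluids unpooled at −80°C. Handle an identical needle, filled completely from that donor's finger prick, in the same way.

Run the second needle's first flush beside the blood control, even if it is red, and advance a pair to functional testing when its ligand consistently exceeds that control.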